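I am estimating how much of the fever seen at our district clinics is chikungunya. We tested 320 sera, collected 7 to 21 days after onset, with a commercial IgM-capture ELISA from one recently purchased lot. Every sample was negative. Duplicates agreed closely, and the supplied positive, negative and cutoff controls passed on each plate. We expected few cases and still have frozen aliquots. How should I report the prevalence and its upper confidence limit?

A patient's well turns positive only through a complete chain of capture antibody, specific IgM, antigen, biotinylated detection antibody and streptavidin-enzyme. Some kit controls are biotinylated IgM, which skips the antigen and detection antibody. They can pass while every case is missed, and close duplicates cannot reveal this.

Treat your negatives as unverified and postpone the estimate. Ignoring false positives, apparent prevalence equals true prevalence times sensitivity, so a failed assay returns zero in any district.

1. Ask the manufacturer what the controls contain, since it is unknown how widespread this design is. Alternatively, run them with and without antigen and detection antibody. Persisting signal demonstrates a bypass.

2. Most importantly, obtain independently confirmed chikungunya IgM serum and include it, with a negative serum, in every run. Choose a consistent weak positive, because a strong one can conceal partial failure. Reject any run in which it does not read positive.

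3. Before using more aliquots, screen this lot with 8 to 10 known sera covering negative, weak and strong results, ideally beside a working lot. Twofold dilution endpoints can expose smaller differences. Measuring sensitivity would take a larger panel.

4. Plot the independent positive's optical density and cutoff ratio by run and lot. Set limits at the mean plus or minus three standard deviations of repeated good runs.

5. If the lot fails, exchange reagents with a working lot one at a time to see which restores the signal. Use those wells only for troubleshooting, notify the manufacturer, and revalidate whenever components change.

6. Retest the 320 sera alongside the known sera using a lot that passes, or use another validated assay or a reference laboratory.

Calculate prevalence and its confidence interval from the verified results. These checks will not exclude cross-reaction with related viruses or sampling before IgM appeared.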